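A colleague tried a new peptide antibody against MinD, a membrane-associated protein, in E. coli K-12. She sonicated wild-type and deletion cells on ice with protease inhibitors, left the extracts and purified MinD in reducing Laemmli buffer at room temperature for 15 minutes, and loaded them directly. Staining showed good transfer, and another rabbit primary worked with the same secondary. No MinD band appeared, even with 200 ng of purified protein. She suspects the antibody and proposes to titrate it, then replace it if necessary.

Her proposal is sound. When a membrane-associated protein is missing from a blot, it is worth asking whether the samples were boiled, because heating in SDS can remove the signal even for a small, globular protein. That possibility calls for unheated and boiled aliquots side by side before anyone blames the antibody. Her samples, however, went from ice to room temperature to the gel. There was no heating step in which to lose the signal, and adding boiled lanes would not explain this failure.

The ordinary reading therefore applies. Protein reached the membrane, the secondary and detection reagents worked, and a generous amount of purified target went unseen. The primary antibody is the leading suspect.

She should test a few higher antibody concentrations against a dilution series of purified MinD. If the standard stays blank, she should obtain another antibody and confirm that its band is present in the wild type and missing from the deletion strain. Until then, the blot says nothing about how much MinD the cells contain.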